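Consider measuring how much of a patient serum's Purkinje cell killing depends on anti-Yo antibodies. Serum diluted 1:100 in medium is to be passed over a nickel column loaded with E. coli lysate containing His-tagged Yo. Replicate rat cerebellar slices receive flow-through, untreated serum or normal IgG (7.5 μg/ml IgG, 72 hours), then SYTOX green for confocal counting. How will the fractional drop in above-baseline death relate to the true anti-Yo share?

Let's start with what we count. SYTOX green enters cells with failed membranes and lights up their nucleic acid, whatever killed them. We subtract the normal IgG baseline and compare flow-through with untreated serum, so anything the column removes or adds could move our answer.

Suppose anti-Yo did no killing at all. Could we still see a large drop? The column would have to remove the real culprit, and nickel does bind some serum proteins, including IgG weakly. But that binding competes with tightly bound His-tagged protein and with components of the medium, and matching the applied IgG at 7.5 μg/ml corrects for bulk loss or dilution. We would need selective capture of most of an unrelated Purkinje cell toxin. Retained bacterial proteins will catch antibacterial antibodies, but those are unlikely killers. Complement is also a poor candidate at this dilution. So without an anti-Yo contribution, we would expect the flow-through to kill about as well as untreated serum.

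Could we instead hide a real drop? Leached nickel or bacterial endotoxin could add deaths, although a well-washed column would have to shed enough to rival the serum's own killing to erase the effect. A small addition is more plausible. Anti-Yo could also escape capture, but a loaded column should offer ample antigen for such dilute serum, and these antibodies generally recognise bacterially expressed Yo well.

We should therefore expect the fractional drop to track the true anti-Yo share approximately, provided killing is not saturated, with any residual antibody or column toxicity making it a modest underestimate. If anti-Yo accounts for nearly all the killing, death should fall close to the normal IgG baseline. Passing serum over a column loaded with Yo-free lysate, and checking the flow-through for remaining anti-Yo, would confirm that reading.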